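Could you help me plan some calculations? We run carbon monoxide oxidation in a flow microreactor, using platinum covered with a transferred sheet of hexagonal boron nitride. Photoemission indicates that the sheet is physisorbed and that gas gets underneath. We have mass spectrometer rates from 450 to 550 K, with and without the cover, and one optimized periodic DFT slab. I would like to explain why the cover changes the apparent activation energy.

Your data don't locate the sheet laterally during reaction, and its position can shift a barrier by many tenths of an electronvolt. Simply relaxing it assumes that it slides to suit each intermediate, while freezing it prevents lifting over adsorbates. Calculate two limits from your optimized slab.

1. In one series, free every sheet coordinate and record the sliding. In the other, fix each sheet atom's starting x and y, leaving z free. Always relax the adsorbates and upper platinum layers.
2. Run nudged elastic bands at each step's working coverage, keeping the series separate and using bare platinum as a reference.
3. Include reactant entry and carbon dioxide escape. Intact boron nitride blocks these gases, so model edges or defects.
4. Build a kinetic model for each series using k = (k_BT/h) exp(−ΔG‡/k_BT), with pressure and site area factors.
5. Scale each step's forward and reverse constants together to find what controls turnover.

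Compare both models with your rates and activation energy. Trust the explanations they share, and give ranges where they differ.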